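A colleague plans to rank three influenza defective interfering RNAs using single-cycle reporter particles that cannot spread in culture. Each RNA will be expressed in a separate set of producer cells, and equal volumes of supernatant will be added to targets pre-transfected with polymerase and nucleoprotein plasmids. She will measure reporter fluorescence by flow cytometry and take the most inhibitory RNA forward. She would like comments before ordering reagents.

The plan needs a parallel set of untransfected targets. In Tacaribe particle assays, Huh7 targets overexpressing nucleoprotein and polymerase show little of the interference caused by deletion genomes, even when the supernatant carries less minigenome. Influenza may behave differently, but a similar effect would make a potent RNA look weak, so it deserves a check.

She should divide each supernatant between the two target sets. Both should also receive particles made without interfering RNA, undiluted and at 1:3, 1:10 and 1:30. Cells washed and measured straight after uptake will show transferred fluorescence, while supernatant from polymerase-free producers will define background.

If untransfected cells are too dim, one thing to try is the producer helper dose adjusted for well area, titrated to the minimum that reads clearly. No RNA should be dismissed using helper-supplied cells unless those cells register both the dilutions and an established inhibitory RNA.

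I recommend proceeding with both sets, and choosing the winner from untransfected targets if their signal follows dilution well above both controls.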